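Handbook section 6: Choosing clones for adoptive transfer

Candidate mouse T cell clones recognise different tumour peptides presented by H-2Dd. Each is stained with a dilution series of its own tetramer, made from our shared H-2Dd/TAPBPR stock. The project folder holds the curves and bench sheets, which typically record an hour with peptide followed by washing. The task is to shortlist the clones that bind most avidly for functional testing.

The natural first move is to rank clones by half-maximal staining concentration. However, one-hour reagents can retain TAPBPR, which inflates that value about two and a half times and could demote a good clone. The penalty is poorly characterised across peptides, so do not assume it cancels.

1. Remake each tetramer with tenfold molar peptide over monomer, overnight at 4 °C, because even strong ligands evict the chaperone slowly.
2. Add tenfold molar biotin for one hour at room temperature to occupy vacant streptavidin sites.
3. Rinse separately on 100 kDa filters with about 1,000 volumes of PBS. This clears free peptide and released TAPBPR only.
4. Require the 45–50 kDa TAPBPR band to vanish on SDS-PAGE beside unloaded material, since thorough rinsing proves nothing about loading. If it lingers, incubate longer, check binding and rinse again.
5. Retitrate with refolded and irrelevant-peptide controls, because saturating doses mask defects.
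6. Rank using verified exchanged reagents throughout, since refolded ones can give midpoints two to three times lower.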